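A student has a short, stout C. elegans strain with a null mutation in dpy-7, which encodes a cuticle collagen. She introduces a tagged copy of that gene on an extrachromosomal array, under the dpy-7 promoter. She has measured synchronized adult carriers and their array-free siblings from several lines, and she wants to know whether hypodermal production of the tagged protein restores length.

Length recovers when enough working protein arrives where and when it is needed. Collagen promoters pulse with molts, which might explain why they can fail to rescue Smad mutants. For Smads, one therefore prefers elt-3 and tests combinations with pharyngeal drivers, checking locally because labs disagree.

Here the product is a collagen under its own promoter, so supply already follows demand. It follows that the ordinary comparison is appropriate. Keep the construct, calculate 100 × (carrier mean / sibling mean − 1) per line, and read consistent gains as rescue.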